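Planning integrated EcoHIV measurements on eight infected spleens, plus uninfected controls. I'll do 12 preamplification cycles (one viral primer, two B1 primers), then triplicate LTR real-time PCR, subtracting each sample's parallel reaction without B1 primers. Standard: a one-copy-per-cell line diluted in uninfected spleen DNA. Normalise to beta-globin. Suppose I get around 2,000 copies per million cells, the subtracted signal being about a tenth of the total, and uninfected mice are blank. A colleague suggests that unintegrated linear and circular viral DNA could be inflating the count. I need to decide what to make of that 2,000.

The detail that matters is the parallel reaction without B1 primers, which measures the very contribution my colleague is worried about. Unintegrated linear and circular genomes do carry the LTR target, but they have no neighbouring mouse B1 element. During preamplification they are copied only from the viral primer, giving at most about 12 new strands per template. A provirus near a B1 repeat amplifies exponentially, up to a theoretical 4,000-fold or so, although usually much less.

Unintegrated DNA therefore gives essentially the same signal with or without B1 primers, and subtraction removes it. For it to inflate the result appreciably, the background would have to be so large that I was taking a small difference between two similar numbers, or it would have to amplify several times better in the complete reaction. Here it is only a tenth of the total, roughly 220 out of 2,220, and B1 primers have no matching site in the viral DNA. Even if I had underestimated that background twofold, the answer would fall only to about 1,780. The blank uninfected spleens also show that mouse DNA alone is not generating signal.

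I will take the 2,000 as integrated EcoHIV DNA. Against the one-copy standard and normalised to beta-globin, that is about one provirus per 500 spleen cells, or 0.2% of cells if each carries one. I will report the background-corrected value with its spread across the eight mice.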